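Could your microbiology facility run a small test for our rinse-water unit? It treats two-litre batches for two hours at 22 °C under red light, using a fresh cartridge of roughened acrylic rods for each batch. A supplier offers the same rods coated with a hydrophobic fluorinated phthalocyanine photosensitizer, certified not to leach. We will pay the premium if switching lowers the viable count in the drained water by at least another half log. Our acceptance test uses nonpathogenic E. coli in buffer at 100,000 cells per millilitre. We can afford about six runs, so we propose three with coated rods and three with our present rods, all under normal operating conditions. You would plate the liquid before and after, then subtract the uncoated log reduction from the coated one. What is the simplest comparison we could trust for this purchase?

My first thought is that subtracting an uncoated control is normally meant to isolate photochemical killing, and that assumes both surfaces retain bacteria equally. These may not, since a hydrophobic coating on rough acrylic could change adhesion considerably. Would I therefore need coated rods in the dark? I would if I wanted to establish a mechanism, but you are paying for fewer viable cells in the drained water, and a cell left on a rod counts towards that just as a killed one does.

Could retention flatter a short test, then fade as the rods fill up or shed cells? That would matter with a reused cartridge, but you fit a fresh one for every batch, so the test reproduces service. Red light, settling and wall losses could also lower counts, but your present rods experience the same conditions and are the actual alternative you would buy.

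I also wonder about dye carrying over and killing cells on the plates. The coating is certified not to leach, and singlet oxygen lasts only microseconds in water, so the photochemistry should stop once the liquid leaves the rods.

Is there enough counting range? Plating 0.1 mL at 100,000 cells per millilitre represents 0.1 × 100,000 = 10,000 cells, so even a hundredfold reduction leaves 10,000 ÷ 100 = 100 colonies. That is ample room to see half a log unless your present rods already remove nearly everything.

I would run your comparison as proposed, three coated and three uncoated under normal operation, and buy if the mean extra reduction clears half a log by more than its uncertainty. My one precaution is to run them as three pairs, each sharing one suspension, so culture variation largely cancels. I am confident this answers the purchasing question and expect it to resolve a clear benefit, although a result near the threshold may remain inconclusive.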